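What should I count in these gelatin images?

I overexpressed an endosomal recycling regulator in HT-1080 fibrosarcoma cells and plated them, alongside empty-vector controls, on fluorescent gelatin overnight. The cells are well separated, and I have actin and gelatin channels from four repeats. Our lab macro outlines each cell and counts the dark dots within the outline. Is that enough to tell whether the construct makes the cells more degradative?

Cells can digest gelatin they never touch, by shedding vesicles that carry protease. Altered recycling may affect that distant digestion much more than digestion underneath, and your macro discards it. Adding every dot together would understate whichever part responds more.

Keep the outlines, but make two tallies. From dots within them, calculate the percentage of cells that degrade and the dots per degrading cell. Divide the remaining dots by the area that no cell covers. That last number is comparable only at equal cell density and incubation time.

Validate one threshold and size limit against blind hand counts, making sure tiny dots survive. Estimate false detections on gelatin incubated without cells, since gaps between your cells may be truly digested.

Next, ask whether the dots are simply footprints. Track both lines live on this gelatin, as speeds on fibronectin may not carry over. Similar speeds argue against greater travel, although a more active cell could still leave more footprints. Staining distant dots for MT1-MMP and CD63 would provide more direct evidence of vesicle-borne protease.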